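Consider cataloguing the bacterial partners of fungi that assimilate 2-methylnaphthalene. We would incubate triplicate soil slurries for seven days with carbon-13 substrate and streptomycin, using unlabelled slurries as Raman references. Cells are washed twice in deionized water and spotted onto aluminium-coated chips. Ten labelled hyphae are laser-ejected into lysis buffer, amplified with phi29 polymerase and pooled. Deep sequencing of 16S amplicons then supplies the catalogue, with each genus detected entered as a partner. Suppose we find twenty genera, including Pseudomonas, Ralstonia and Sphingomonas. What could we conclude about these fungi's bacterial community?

We could conclude only that DNA from twenty genera reached our library, and could not yet call any a partner. Might some come from the procedure itself? Ten hyphae carry very little bacterial DNA, and phi29 readily amplifies comparable traces from water, chips and reagents, so contaminants could dominate. Pseudomonas, Ralstonia and Sphingomonas are common reagent contaminants as well as plausible soil residents, and our unlabelled slurries control only the Raman measurement. We would need to process reagent blanks and ejections from hypha-free chip areas alongside hyphae kept separate by slurry, retain sequence variants consistently enriched over those blanks, and confirm their location on or within hyphae by fluorescence in situ hybridisation.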